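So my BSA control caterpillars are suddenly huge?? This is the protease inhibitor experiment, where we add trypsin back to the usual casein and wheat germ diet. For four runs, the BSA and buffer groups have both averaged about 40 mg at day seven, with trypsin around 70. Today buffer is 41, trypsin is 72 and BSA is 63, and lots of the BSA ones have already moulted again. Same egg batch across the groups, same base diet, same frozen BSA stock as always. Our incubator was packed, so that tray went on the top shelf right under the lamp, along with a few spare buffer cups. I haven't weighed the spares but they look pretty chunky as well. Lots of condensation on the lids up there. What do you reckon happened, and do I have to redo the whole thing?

The top shelf was most likely warmer. Lamp heat speeds growth and moulting, and both the chunky buffer spares and the condensation point to position. You probably need only a small repeat.

1. Weigh the spares today, before they grow further, and note their instar. If they are near 60 mg, position explains it. If they are near 40 mg, suspect the BSA diet, either omitted inhibitor or a trypsin mix-up.
2. Put a temperature probe inside a lidded diet cup on each shelf for a full light cycle. A couple of degrees can matter, and the incubator display will miss local heating.
3. If the spares are normal, test leftover BSA diet for trypsin inhibition alongside the buffer diet, and remake it with a fresh aliquot.

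Provided the main buffer and trypsin groups shared a shelf, that comparison stands and matches your four earlier runs. Report this BSA group as confounded by position and leave it out of the pooled comparison, without trying to correct its weights from the spares.

If you need a fifth complete run, repeat all three groups together, mixing treatments within each tray and rotating trays daily. When space is tight, put equal numbers from every group on each shelf and leave the spot under the lamp empty.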